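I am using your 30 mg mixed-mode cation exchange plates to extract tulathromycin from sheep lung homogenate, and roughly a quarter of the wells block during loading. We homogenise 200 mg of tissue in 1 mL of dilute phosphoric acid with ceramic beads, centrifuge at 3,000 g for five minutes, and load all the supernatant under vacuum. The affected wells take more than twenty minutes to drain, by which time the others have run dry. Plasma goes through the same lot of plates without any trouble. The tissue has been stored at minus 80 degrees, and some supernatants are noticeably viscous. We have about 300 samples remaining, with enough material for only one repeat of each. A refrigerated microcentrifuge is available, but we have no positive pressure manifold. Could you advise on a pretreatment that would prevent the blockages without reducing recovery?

The likeliest cause is fine debris and mucus that 3,000 g leaves in suspension. I would spin harder and dilute before loading:

- Centrifuge at 15,000 to 20,000 g for 15 minutes at 4 °C.
- Transfer the supernatant, avoiding the pellet, surface fat and any stringy material.
- Dilute with one to two volumes of your dilute phosphoric acid, then load it all in portions under gentle vacuum.

Keep extracts cold and process them promptly, because tulathromycin can degrade in acid.

If samples remain viscous, dissolved protein, mucin or DNA is probably responsible. Add two to three volumes of cold acetonitrile to the homogenate, spin as above, and dilute with aqueous acid to below 20% acetonitrile. This takes longer to load, but the charged drug should remain well retained. If particles are the remaining problem, use a roughly 1 µm filter plate, checking for drug binding first.

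Before using any repeats, compare the hard spin and acetonitrile treatments on spare lung, spiking before and after extraction to measure recovery. Include tissue from a dosed animal if possible, since spikes cannot show extraction of bound drug. Choose the simplest treatment that flows freely and matches your current recovery.

For the study samples, add internal standard before homogenising. If sensitivity allows, load only half of each extract, so a blocked well costs no more tissue.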